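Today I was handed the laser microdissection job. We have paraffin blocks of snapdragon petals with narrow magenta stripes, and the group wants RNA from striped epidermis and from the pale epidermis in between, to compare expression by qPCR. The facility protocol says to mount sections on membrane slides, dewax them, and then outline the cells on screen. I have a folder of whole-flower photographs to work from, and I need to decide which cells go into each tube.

I should photograph each membrane slide while the wax is still on, and choose cells from those images. My instinct was that the ethanol series must already have stripped the anthocyanin, but snapdragon colour can last through embedding and only disappear with dewaxing and what follows. Going straight into the facility protocol could erase my best guide. I would then be guessing stripe widths in shrunken sections from pictures of curved petals.

Retention is only a qualitative observation, so I will try a spare section under brightfield first. I want colour confined to the epidermis, clear gaps, and stripes consistent with adjacent sections and fresh tissue.

Then I will take overviews and close-ups at fixed camera settings, note orientations, and open every file before dewaxing. At the laser, I can align on cell outlines, estimate error from other landmarks, and leave at least that margin at each stripe edge.

If the spare shows nothing usable, I will locate stripes by veins in the flower photographs and label those assignments approximate.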